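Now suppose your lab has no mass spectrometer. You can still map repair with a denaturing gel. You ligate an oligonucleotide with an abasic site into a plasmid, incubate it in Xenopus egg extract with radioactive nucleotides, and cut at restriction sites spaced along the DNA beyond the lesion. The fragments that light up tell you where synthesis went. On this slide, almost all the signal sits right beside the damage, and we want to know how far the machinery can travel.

A circle sealed by ligase in a tube is relaxed, and egg extract tends to keep patches short on relaxed DNA. Supercoil it, and most may run past two nucleotides. Changing your detector doesn't remove that dependence.

So split your plasmid. Give half gyrase and ATP for about three hours at 37°C, and mock-treat the rest. Phenol-extract and precipitate both, check supercoiling on a gel without intercalator, and map their repair in neighboring lanes. The evidence here is still thin, so see for yourself whether the signal spreads, and label each result with its topology.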